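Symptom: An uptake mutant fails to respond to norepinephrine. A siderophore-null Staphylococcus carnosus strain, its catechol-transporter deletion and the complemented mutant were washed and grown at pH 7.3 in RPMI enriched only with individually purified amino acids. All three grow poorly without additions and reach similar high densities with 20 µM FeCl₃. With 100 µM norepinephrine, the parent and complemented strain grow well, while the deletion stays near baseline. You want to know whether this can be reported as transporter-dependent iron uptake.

The usual reading is right here. Such comparisons can mislead when the medium contains casamino acids, because that hydrolysate can bring in catechol-like iron carriers. A siderophore-null parent can then grow with no ligand added while its uptake mutant fails. Your amino acids were individually purified, so that source is absent, and the parent's poor unaided growth shows that the baseline is suitably low.

Go ahead with the ordinary analysis. Subtract the matching cell-free blank from each reading. For each strain, subtract the corrected OD without norepinephrine from the corrected OD with it, and report that gain with its spread across independent cultures. A gain that shrinks in the deletion and returns with complementation supports uptake through the transporter. Show the FeCl₃ cultures alongside, since they establish that the mutant can grow when iron is plentiful.

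You do not need to change the medium. Report that norepinephrine supports iron-limited growth through this transporter under the conditions tested.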